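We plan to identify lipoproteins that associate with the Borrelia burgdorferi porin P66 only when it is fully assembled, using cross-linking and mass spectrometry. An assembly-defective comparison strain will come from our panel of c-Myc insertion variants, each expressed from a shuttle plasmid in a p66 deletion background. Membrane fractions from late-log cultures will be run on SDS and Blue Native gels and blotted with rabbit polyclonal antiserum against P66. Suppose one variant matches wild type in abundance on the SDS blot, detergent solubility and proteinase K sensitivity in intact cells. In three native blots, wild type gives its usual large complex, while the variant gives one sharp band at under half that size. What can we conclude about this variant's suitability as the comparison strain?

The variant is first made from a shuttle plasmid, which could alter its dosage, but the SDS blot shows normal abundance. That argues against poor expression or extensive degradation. That blot, however, tests recognition of unfolded protein. Would the antiserum see this variant when it is folded and packed against its neighbours?

Much of an assembled porin is covered by detergent or other subunits, so the native signal may depend on only a few of the serum's antibodies. An insertion could disturb their sites, while a smaller species exposes others and stains well. The large complex might therefore be on the membrane unseen, and three blots with one serum would share that blind spot. This is a risk, and the facts given cannot tell me how likely it is.

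Normal solubility and proteinase K sensitivity support delivery to the surface but say little about assembly. If the variant does assemble, it could capture the same lipoproteins as wild type, and you would discard the partners you want.

I am confident that an assembly defect has not been established, so I would not adopt this strain yet. Probe a duplicate native blot with anti-Myc. Because the tag can also be hidden, and detergent can break a real complex, measure channel activity against wild type and the deletion strain too. Accept the variant only if both antibodies find it solely in smaller forms and normal channels are lost.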